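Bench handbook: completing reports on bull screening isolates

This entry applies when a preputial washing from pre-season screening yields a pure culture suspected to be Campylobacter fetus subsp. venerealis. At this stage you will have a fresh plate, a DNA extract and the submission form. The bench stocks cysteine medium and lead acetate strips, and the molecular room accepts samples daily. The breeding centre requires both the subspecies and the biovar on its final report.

1. Confirm that both nahE and ISCfe1 are present, preferably using ISC2 primers for the latter. Subspecies *fetus* usually makes H₂S too, so the strip cannot establish the subspecies.
2. Report the infection immediately, because both biovars cause disease.
3. Incubate the isolate in cysteine medium with a strip, sealed and microaerobic, at 37 °C. Include known strains of both biovars and an uninoculated tube, because contamination can imitate a late reaction.
4. At 72 hours, record blackening as intermedius. **Record an unchanged strip as pending, however good the growth.** Calling it venerealis now would misname roughly one intermedius isolate in five.
5. Read again on day five, because most slow producers are detectable by then. Late blackening also counts as intermedius.
6. Test remaining negatives by L-cysteine transporter PCR, because a few intermedius isolates still escape the strip. Assign intermedius for 714 bp and venerealis for 310 bp.
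7. State the method and duration. If the tests disagree, give both and follow PCR. Without PCR, write "presumptive biovar venerealis".
8. Log both readings against PCR, because the evidence for this timing is still slim.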